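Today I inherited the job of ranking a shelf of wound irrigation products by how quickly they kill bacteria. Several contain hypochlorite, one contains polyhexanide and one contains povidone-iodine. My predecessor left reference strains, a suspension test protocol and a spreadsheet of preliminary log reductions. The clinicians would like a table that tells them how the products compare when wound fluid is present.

What should stand in for the wound fluid? My instinct is to match its protein concentration, but chlorine seems to react more readily with breakdown products than with intact albumin. With the usual clean load, I could credit dilute hypochlorite with several logs it would never deliver. With the erythrocyte load, I could rank it too low. I expect 10% povidone-iodine to be largely indifferent, so the ordering itself is at risk.

The crucial change is the liquid carrying my bacteria. Standard diluent has just 1 g/L peptone. I'll replace it with sterile broth made from casein peptone, soy peptone and sodium chloride at 15, 5 and 5 g/L, adjusted to pH 7.2. Suspension, 3 g/L albumin and product go together at 1:1:8, with a two-minute pause before the product. Each tube then holds 2 g/L peptone and 0.3 g/L albumin.

I'll stop the reaction at 1, 5 and 15 minutes, since polyhexanide may merely be slowed. Parallel clean and dirty tubes will expose load sensitivity. My table must call this a provisional model of acute exudate until I can check it against real fluid.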